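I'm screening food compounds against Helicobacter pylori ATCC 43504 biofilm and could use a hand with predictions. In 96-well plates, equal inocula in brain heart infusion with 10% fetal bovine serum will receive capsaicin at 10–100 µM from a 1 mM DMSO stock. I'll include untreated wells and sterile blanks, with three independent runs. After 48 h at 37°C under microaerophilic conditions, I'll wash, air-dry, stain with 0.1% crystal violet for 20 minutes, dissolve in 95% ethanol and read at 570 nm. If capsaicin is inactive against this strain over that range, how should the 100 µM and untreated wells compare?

Let's work out what goes into the top-dose well. Reaching 100 µM from a 1 mM stock is a tenfold dilution, so we also have 10% DMSO. Our 10 µM wells have 1%, and our untreated wells have none.

Is that enough to matter? H. pylori generally tolerates around 1% DMSO, but growth suffers at several percent, and 10% is roughly 1.4 M for the whole 48 hours. Serum won't neutralise that. Mild solvent stress can sometimes encourage attachment, but at this level we expect strong growth inhibition. Fewer bacteria leave less attached material to bind crystal violet, and sterile blanks can't reveal the cause.

So even with inactive capsaicin, we should expect the 100 µM wells to read well below the untreated wells, possibly near the blanks. Because DMSO rises with dose, we could also get a convincing but false dose response. We should make a 20–100 mM stock, hold DMSO constant at 0.5% or less across all doses, and compare against matched vehicle wells, reading turbidity before washing to check growth. Inactive capsaicin should then match the vehicle control.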